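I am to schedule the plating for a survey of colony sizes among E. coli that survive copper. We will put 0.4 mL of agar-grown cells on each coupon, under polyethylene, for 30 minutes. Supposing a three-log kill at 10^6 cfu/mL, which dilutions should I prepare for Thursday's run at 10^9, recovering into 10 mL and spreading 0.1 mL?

My dilutions depend on how killing scales when more cells meet a solid source. A fixed dose gets shared out, but a supply that renews itself may keep pace.

The coupon probably renews its ions. If I budgeted for copper binding and predicted under one log of kill, I could dilute a hundredfold too far and have almost no colonies to measure.

On the metal, the log reduction for these cells can hold from 10^5 to 10^9 cfu/mL. So I'll expect 10^9 × 0.4 × 10^−3, or 400,000 survivors, giving about 40 colonies at 1:100. I'll plate 1:10 through 1:10,000, and keep both the timing and the agar pre-culture, since broth makes cells more tolerant. Reports from other labs are mixed, so I'll also book 10^5, 10^7 and 10^9 together, from three independent cultures, to see whether the reduction drifts.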